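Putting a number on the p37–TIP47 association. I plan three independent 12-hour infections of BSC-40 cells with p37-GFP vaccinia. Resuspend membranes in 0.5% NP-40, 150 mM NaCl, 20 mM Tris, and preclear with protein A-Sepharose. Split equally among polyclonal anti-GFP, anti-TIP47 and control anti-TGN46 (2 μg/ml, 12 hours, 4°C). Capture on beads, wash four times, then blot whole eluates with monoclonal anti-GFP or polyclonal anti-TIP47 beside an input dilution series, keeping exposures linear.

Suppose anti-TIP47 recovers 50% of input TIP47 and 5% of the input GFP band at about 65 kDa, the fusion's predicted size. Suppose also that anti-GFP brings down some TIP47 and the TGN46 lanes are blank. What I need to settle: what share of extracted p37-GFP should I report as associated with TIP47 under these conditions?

The obvious reading is about 10%. Capturing half of the TIP47 brings down 5% of the p37-GFP, so capturing all of it should bring down twice that, assuming that the antibody recovers free and p37-bound TIP47 similarly.

What could undo this is antibody in the eluates. IgG heavy chain runs at about 50 kDa, nearly on top of TIP47, and mistaking it for TIP47 would inflate the recovery and make the corrected share too low. However, the TGN46 precipitate received the same amount of antibody. With the usual species-matched control, heavy chain strong enough to distort the measurement would appear there too, and those lanes are blank. The GFP band is also well above heavy chain, at the fusion's predicted size, and is detected with a separate monoclonal.

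The blank lanes likewise argue against p37-GFP sticking to beads or coming down in bulk undissolved membrane. The reciprocal precipitation supports the association, and the dilution series and linear exposures make the percentages usable. Complexes can exchange overnight or dissociate during washing, so the figure describes this extract and procedure, which is what I am asking about.

The obvious reading holds. I will calculate the ratio separately for each infection, give the mean and spread, and report that roughly 10% of extracted p37-GFP is associated with TIP47 under these conditions, based on 5% co-precipitation corrected for 50% TIP47 recovery.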